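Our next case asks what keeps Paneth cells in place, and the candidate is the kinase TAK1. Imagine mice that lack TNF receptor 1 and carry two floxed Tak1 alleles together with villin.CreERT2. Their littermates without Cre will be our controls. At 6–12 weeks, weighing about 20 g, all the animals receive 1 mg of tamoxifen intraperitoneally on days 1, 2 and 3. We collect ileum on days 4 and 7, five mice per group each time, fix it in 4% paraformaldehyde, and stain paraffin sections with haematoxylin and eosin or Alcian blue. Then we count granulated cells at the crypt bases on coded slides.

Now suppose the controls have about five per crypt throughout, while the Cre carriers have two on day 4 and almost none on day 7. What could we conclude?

I start with what separates the groups. Both lack TNF receptor 1 and both receive about 50 mg/kg tamoxifen daily, so the steady control counts show that neither alone removes Paneth cells. Only the carriers have activated Cre, however, and its toxicity does not cancel. Villin.CreERT2 can cause transient DNA damage in dividing crypt cells. Could that explain the result? Paneth cells are postmitotic and live for roughly one to two months, so even stopping their replacement completely would remove only around a tenth to a quarter in a week. Near-total loss is far beyond that. Tamoxifen-treated Cre carriers without floxed alleles would be the formal control, but I would expect them to keep their Paneth cells.

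Next I ask whether a Paneth cell is equally recognisable in both groups. The count depends on granules, so a living cell that had discharged them would be scored as missing, and Alcian blue, which mainly marks goblet cell mucin, would not resolve this. Granules normally refill within roughly a day or so, making a single discharge a poor explanation for a decline that deepens through day 7. Sustained granule depletion remains possible, but that would still be a failure to maintain mature Paneth cells. It limits what I can say about their fate without undoing the main finding.

I would conclude that epithelial TAK1 is needed to maintain granulated Paneth cells in the adult ileum, and that their loss does not require TNF receptor 1. The speed points to loss of existing cells, most likely by death, which I would confirm around days 3 to 4 using lysozyme or MMP7 staining with TUNEL, or electron microscopy. Because villin drives deletion throughout the epithelium, the result does not establish that TAK1 acts within the Paneth cells themselves.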